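Does a destructive treatment necessarily destroy a signal? In assays counting membrane vesicles that carry two surface proteins, the detergent Tween-20 might seem a good negative control. It can actually raise the count, probably by making fragments that still bear both proteins.

Likewise, the detergent Empigen is expected to release proteins held indirectly on RNA. Yet the exon junction complex locks around RNA so firmly that even an indirectly attached subunit still pulls it down. In both cases, what the assay needs outlives the treatment.

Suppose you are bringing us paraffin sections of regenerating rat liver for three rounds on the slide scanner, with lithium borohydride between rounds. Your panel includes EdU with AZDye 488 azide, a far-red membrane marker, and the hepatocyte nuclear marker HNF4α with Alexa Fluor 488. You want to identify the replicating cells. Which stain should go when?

Borohydride stands where the detergents did, and clicked dye may be what endures, although neither mechanism explains it. In mouse paraffin tissue, AZDye 488 on EdU survives repeated treatments that bleach similar antibody dyes. We suspect that rat tissue will match, in which case a later green stain would make labeled immune cells look like hepatocytes.

Schedule HNF4α before the click. Image it, bleach with 1 mg/mL borohydride for 15 minutes, and check that it has vanished. The click should still work normally. Afterwards, reserve green for EdU unless a post-bleach scan at the next round's settings shows only background.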